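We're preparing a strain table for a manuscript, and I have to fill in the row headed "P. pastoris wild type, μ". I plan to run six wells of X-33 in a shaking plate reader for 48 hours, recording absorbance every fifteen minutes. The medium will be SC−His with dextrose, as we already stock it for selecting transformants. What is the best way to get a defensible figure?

Use more of the plate, because those six wells could give a misleadingly low figure. X-33 is slower in SC without histidine than with it. Running for two days won't cancel that, as the shortfall peaks early but persists across the culture.

Lay out replicate wells of X-33 and its unmutagenized ancestor, Y-11430, in both plain and histidine-supplemented medium. Include a higher histidine level too, since nobody has pinned down the dose. Subtract blanks, regress ln(OD) on time within the exponential phase, and tabulate lag separately.

If histidine helps just X-33, the limitation is particular to your stock. If it helps both equally, a broader nutritional effect is likely. If it helps neither, you have no detectable limitation in these wells.

Then split the row in two. With upwards of 70 mutations carried over from GS115, X-33 cannot stand in for its ancestor even when supplemented. Give Y-11430 as the lineage's wild type, and give X-33 its own row, measured with a stated histidine concentration unless you find no benefit.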